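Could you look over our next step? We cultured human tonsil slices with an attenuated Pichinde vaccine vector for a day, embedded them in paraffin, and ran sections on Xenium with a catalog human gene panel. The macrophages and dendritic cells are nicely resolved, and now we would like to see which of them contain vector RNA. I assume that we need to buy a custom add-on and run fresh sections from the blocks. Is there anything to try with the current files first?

You do need the new run. Reanalysis pays off with 10x 5′ sequencing libraries, where oligo-dT picks up Pichinde RNA despite its missing poly(A) tail and an expanded reference uncovers it. Xenium images only transcripts targeted by its probes, so your human panel recorded no vector signal.

Go ahead and order add-on probes for NP and the transgene. Run new exposed and mock sections together, set a detection threshold using the mocks and negative control probes, and calculate the share of positive cells in each segmented population.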